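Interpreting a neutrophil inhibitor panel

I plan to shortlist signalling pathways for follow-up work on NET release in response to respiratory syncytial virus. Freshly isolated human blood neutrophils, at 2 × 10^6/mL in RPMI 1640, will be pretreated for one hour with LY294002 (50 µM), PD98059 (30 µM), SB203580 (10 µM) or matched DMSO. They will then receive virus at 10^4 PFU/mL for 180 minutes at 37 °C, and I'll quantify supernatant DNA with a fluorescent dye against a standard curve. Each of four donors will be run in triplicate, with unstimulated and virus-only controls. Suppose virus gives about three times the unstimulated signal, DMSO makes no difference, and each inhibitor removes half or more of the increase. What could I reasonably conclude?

The first question is what produces the extra DNA. The dose is only one PFU per 200 neutrophils, so widespread productive infection cannot be the explanation. However, RSV stocks contain many noninfectious particles and much viral protein, and surface recognition needs no infection. The cells hold roughly 12 µg of DNA per mL, so release from just 1% would supply about 120 ng/mL. A measurable response is therefore plausible. DNA carried in with the stock would add a constant signal that kinase inhibitors could not remove, so it cannot explain the inhibitable portion. Other culture-derived stimulants could contribute, making a mock stock useful in follow-up.

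The dye also cannot distinguish traps from DNA released by lysis. Fresh neutrophils undergo little spontaneous lysis in four hours, and simple drug toxicity would tend to raise the signal. For suppression of background alone to explain the result, each drug would have to abolish essentially all of it, since half of the increase equals the entire unstimulated signal. That is unlikely, as is comparable dye quenching by three different compounds at these concentrations.

Selectivity is the more real limit. LY294002 at 50 µM also inhibits targets such as mTOR and CK2, and SB203580 at 10 µM is not exclusive to p38. This prevents definitive target assignment, but is acceptable for a shortlist. Reductions summing to more than 100% are no contradiction, because the pathways can act in series or converge.

The reasonable conclusion is that the RSV preparation induces neutrophil DNA release, consistent with NET formation, and that PI3K, MEK–ERK and p38 all merit follow-up. The panel does not rank or order them. The next stage should use structurally different inhibitors and confirm traps by imaging DNA with myeloperoxidase or elastase.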